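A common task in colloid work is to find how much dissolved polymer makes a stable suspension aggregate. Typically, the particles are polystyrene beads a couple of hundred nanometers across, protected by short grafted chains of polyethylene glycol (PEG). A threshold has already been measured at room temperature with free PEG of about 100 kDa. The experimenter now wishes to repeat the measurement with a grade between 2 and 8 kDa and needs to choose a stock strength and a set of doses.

The decisive choice is the range of doses. Short PEG can be expected to require several tens of times more material, so that a threshold of 2 mg/mL becomes one of 80–100 mg/mL.

Simple depletion theory does not anticipate this. For a change from 100 to 8 kDa, the hard-sphere contact energy implies a factor of 1.5, and the ratio of overlap concentrations implies a factor of seven. Even the larger prediction is about sixfold short. Penetration of the graft by small coils, together with its soft repulsion, is a plausible but unverified cause. Moreover, onset may lie beyond overlap, near 50 mg/mL for 8 kDa PEG, where dilute expressions are invalid.

The procedure has five stages.

1. **Estimate the onset.** Take 40–50 times the long-chain threshold. The ratio is identical in monomer and mass units and needs no adjustment for molecular weight.
2. **Prepare a strong stock.** For 1:1 mixing, about 300 mg/mL is suitable. A 200 mg/mL solution cannot carry the series beyond the expected threshold.
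3. **Bracket the estimate.** A useful set is 0, 40, 60, 80, 100, 125 and 150 mg/mL final, all at the working particle concentration. Subdivide the interval in which flocculation first appears, or continue upward if it does not.
4. **Choose the right observation.** Short chains tend to produce prompt separation and a sediment. Long-chain controls need microscopy or light scattering, since their strings and branched clusters equilibrate over one day to two weeks and can remain suspended.
5. **Verify reversibility.** Flocs held together by depletion should come apart when diluted below onset.

Work close to 20 °C throughout. Long-chain flocs can disperse on warming and return at higher temperatures, probably through adsorption and bridging.

The multiplier is sparsely supported and does not distinguish 2 from 8 kDa, so each grade needs its own series. It should not be assumed for bare particles, other grafts or adsorbing polymers.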